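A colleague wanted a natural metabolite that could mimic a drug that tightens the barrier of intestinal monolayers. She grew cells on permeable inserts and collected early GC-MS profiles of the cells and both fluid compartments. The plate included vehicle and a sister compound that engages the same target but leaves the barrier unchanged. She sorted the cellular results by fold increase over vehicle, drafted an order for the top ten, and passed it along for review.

Rebuild the order around metabolites for which the drug differs from both controls while the sister compound resembles vehicle, and include decreases. Responses shared by both compounds are weak leads, however large. A metabolite that drops in the monolayer may be leaving it, and could still tighten the barrier when added. Dilution can hide it from automatic peak detection, so integrate each candidate's quantifier ion at its retention time in both compartments' raw files, without a cutoff. Move up anything rising there, keep undetectable candidates eligible, and test the leaders across doses.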